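It is tempting to conclude that herpes simplex must replicate to raise host transfer RNA, since polymerase inhibitors and polymerase deletion all prevent the rise. Yet replication is dispensable. The treatments possibly agree because each also lowers total viral RNA.

Alternative reconstructions of an ancient protein can similarly agree on when a substitution arose, and all be wrong. If they use one thinly sampled alignment, each can mistake several recent changes for one old one. Tests with a common weakness cannot vouch for each other.

**Worked case**

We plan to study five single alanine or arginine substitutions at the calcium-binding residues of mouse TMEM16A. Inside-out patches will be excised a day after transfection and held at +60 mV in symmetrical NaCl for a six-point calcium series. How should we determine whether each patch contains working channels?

The obvious checks again share a dependency. High calcium and its chemical relative strontium both need the site being mutated, much as the reconstructions need their alignment. Their joint failure would make functional channels seem absent.

The control should be whichever activator the mutations disturb least, regardless of wildtype potency. Empirically, this is cadmium. Although about 1,000-fold weaker than calcium on wildtype, it opens mutants unresponsive to 10 mM calcium or strontium, and requires no introduced cysteine.

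After the calcium series, apply chelator-free 10 mM CdCl₂ in 140 mM NaCl and 10 mM HEPES, pH 7.2. Treat silence as inconclusive, and accept a current as evidence of working channels if it washes out and untransfected patches lack it.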